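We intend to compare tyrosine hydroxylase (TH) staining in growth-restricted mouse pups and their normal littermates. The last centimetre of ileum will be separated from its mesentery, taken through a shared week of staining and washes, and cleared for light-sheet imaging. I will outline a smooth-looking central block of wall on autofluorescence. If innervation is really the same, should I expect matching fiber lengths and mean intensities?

Regional differences in brightness would be the first worry for many, but you are taking the same part of the ileum throughout. What catches my attention is that a smooth appearance is your only evidence that the sample survives preparation whole. Where layers adhere weakly, traction and fluid changes can part them, and the readout begins to reflect handling. People growing 293T cells see lower, more erratic production after rinsing, probably in part because the rinse weakens the cells' hold on the vessel.

For you, the layer at risk is the outer muscle, which takes the myenteric plexus when it peels. The exposed submucosa makes a convincing exterior, and micrographs barely betray it. Affected blocks will have less fiber length and total signal, and probably a lower mean. Meanwhile, mesenteric axon bundles left against the wall will push other means up. Equal innervation could therefore give scattered values, or an apparent deficit if one group peels more. Neither bias has a known size.

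To make the comparison fair, blind the files and start from 3D surfaces of the entire segments, built from autofluorescence and TH. Examine every face for places where muscle gives way to submucosa, and check uncertain ones in slices. Retain only wall in which both myenteric and submucosal plexuses are unbroken, excluding mucosa and lumen. Finally, with TH switched on, prune the incoming bundles by their route rather than their brightness, and take both measurements from that same region.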